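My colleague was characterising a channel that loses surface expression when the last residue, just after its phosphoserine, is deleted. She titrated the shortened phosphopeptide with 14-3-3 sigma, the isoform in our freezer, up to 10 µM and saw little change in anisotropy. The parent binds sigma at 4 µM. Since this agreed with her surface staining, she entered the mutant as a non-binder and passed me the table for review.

The entry is premature. Such a deletion may raise Kd only about 3- to 25-fold, which predicts 12 to 100 µM for sigma. Her titration stopped below that whole range. Gamma or eta can bind up to thirtyfold more tightly and could put this mutant in the low micromolar range. These factors come from few tails, so they need checking here.

The staining cannot confirm her reading, because the deletion can also impair phosphorylation. Fewer phosphorylated tails, each binding moderately less well, can look like a knockout.

She should repeat with 10 nM peptide and gamma from 1 nM to 100 µM, including the parent, an unphosphorylated control and a weak but functional native tail. She should fit signal = baseline + amplitude × P/(Kd + P), with P the gamma concentration. The mutant may well outrank the native tail, which would exclude affinity as the sole explanation.

Phosphorylation needs its own column, filled from short kinase reactions and phosphate-affinity gels of cell extracts with phosphatase-treated and serine-to-alanine controls.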